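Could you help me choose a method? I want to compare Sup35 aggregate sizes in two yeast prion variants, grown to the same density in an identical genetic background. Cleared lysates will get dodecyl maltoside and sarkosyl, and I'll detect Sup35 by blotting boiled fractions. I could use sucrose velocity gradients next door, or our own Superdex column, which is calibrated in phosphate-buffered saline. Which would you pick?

Most people would ask whether host differences will confound the comparison, but your matched background and growth deal with that. My concern is that adhesive particles would be moving from a detergent solution into a resin bed that has none.

Under those conditions a sizing column can act as a binding column. Aggregates pull ahead of the micelles, may lodge on the beads, and come away when the detergent passes. Particles of quite different sizes then emerge together. Your two variants could both look small, and you could miss a real difference between them.

I can't say that Sup35 behaves like this. The evidence comes from hamster and mouse prions, and even there laboratories disagree. Those can elute close to BSA, apparently through sticking and release, while the protease-resistant particles of late disease mostly sediment as multimers of hundreds to thousands of kilodaltons. Early-infection or freshly amplified samples can be mainly small oligomers, so each preparation needs measuring off the column. Adding light scattering wouldn't settle it, since micelles can supply most of that signal.

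I'd go next door. Run both variants alongside Sup35 monomer and size standards, match each sample's density to the top layer, and include gradients containing detergent. To check whether the column would serve for later work, run it with and without both detergents in the buffer. Use its calibration only if the peaks stay put and agree with sedimentation.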